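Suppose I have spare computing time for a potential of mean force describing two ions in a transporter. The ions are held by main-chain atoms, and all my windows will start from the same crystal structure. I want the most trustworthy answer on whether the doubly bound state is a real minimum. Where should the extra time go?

Most people would add windows or run each a little longer. That reduces noise, but a side chain that stays in its crystal rotamer can leave you with a smooth map of just that rotamer. Main-chain ligands count too. For CLC-ec1 under CHARMM36, with E148 protonated and outside the pore, a two-chloride well exists with F357 χ1 held near −160° and vanishes near −70° or in short unrestrained windows.

Spend the time finding out whether your protein behaves similarly. Track your ligands' side-chain torsions in every window. Reseed the doubly bound, reference, entry and exit windows from each rotamer, torsion free, and rerun one seed with different velocities. If changing rotamer moves the mean ion forces more than changing velocities does, you are undersampling.

In that event, pay for one restrained map per rotamer, plus torsional profiles at every occupancy. A reasonable first try for weighting them is to bias the torsion along with the ions until both starts converge. Boltzmann-sum over the torsion, and look for your minimum on the resulting surface.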